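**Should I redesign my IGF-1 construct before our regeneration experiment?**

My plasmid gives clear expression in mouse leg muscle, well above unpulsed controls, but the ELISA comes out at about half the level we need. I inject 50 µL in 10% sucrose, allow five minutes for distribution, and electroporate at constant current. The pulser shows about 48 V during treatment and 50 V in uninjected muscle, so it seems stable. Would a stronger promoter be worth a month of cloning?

Try dropping the five-minute wait before you clone anything. Those similar voltages suggest that your sucrose is providing no extra field. With the same current and electrode geometry, relative field is approximately V_pulse/V_baseline, and 48/50 is essentially one. A fresh bolus should push you toward 90 V.

The sugar works by making the site less conductive, and a big volume does not make that last. Figure on losing around 40% of the conductance decrease in sixty seconds and the whole thing by five minutes, perhaps with some overshoot. Even the first minute can cost half your protein. Beating unpulsed controls does not rule this out, because late pulses do that too.

Set the pulser to allow about 100 V and arm it beforehand. Attach the electrodes to your needle if possible, inject, and fire as soon as they are centered. Keep that interval the same for every mouse. If voltage still does not rise at full current, look for slow handling, leaks or poor placement.

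These numbers are not widely established, so check conductance and ELISA values in separate muscles at zero, one and five minutes. Redesign only if immediate pulsing still falls short.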